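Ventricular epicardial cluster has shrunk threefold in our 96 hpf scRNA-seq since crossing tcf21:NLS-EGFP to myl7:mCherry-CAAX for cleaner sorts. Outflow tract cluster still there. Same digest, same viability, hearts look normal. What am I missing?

You are probably gating them out, assuming the new sort excludes mCherry+ events. With these reporters at 96 hpf, some ventricular epicardial cells are dimly red even in the intact heart, for reasons that are unclear. Outflow tract cells appear to lack that signal, so they pass. Before the cross, your EGFP gate collected both.

Reopen the sort files and display mCherry for all live EGFP+ singlets, before any red exclusion. Check whether the rejected events are numerous enough to explain the loss, then sort some onto glass and look at them. These are the possibilities, likeliest first:

- Single cells with a green nucleus and faint or patchy red are probably your missing epicardium. Confirm their location in intact 96 hpf hearts, using single confocal sections to separate them from the myocardium beneath, and widen the gate to include them.
- Green cells attached to whole cardiomyocytes are doublets. Tighten the pulse-width gate and add a little gentle trituration to release the epicardial cells.
- Green cells with no visible red even at high sensitivity suggest EGFP spillover, especially if the red signal tracks green brightness. Reset compensation and the boundary using EGFP-only siblings.
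- If few green events were rejected, consider a background or staging difference. Count ventricular EGFP+ nuclei in about ten hearts each from the cross and the original line, because a normal-looking heart can have sparse epicardium.

For the next run, I would collect all live EGFP+ singlets except those as red as cardiomyocytes, and remove remaining doublets computationally. Avoid filtering on myl7 alone, since cardiomyocyte fragments and ambient RNA can put myocardial transcripts in real epicardial cells, and you could lose the same population again. If numbers allow, run red-negative and red-dim fractions separately. The missing cluster should be concentrated in the dim one.

Your fallback is to sort EGFP-only siblings with the old gates. Either way, don't compare cluster proportions across the two gating schemes, and treat the ventricular cells you did recover as a potentially biased subset.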